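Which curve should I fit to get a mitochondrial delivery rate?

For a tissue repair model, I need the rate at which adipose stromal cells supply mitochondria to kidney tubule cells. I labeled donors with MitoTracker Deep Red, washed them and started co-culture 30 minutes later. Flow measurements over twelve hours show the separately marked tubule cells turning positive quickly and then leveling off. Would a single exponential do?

**Best answer:** A rate fitted now could greatly overstate delivery, because it may mostly describe dye movement. Donors continue to lose MitoTracker long after washing, and tubule cells collect it in their existing mitochondria. That process can also rise and plateau, so a good fit proves little.

Collect a new time course with donors that have rested for a day. Label them while attached (100 nM, 20 minutes, 37°C), rinse in PBS and change the medium five times. Then leave them in dye-free medium for 24 hours, which is the decisive step. Discard that medium, harvest, wash the pellet twice and begin co-culture.

At each time point, measure recipients kept below donors in a 0.4 µm insert. Their positive percentage, less that obtained with unstained donors, should be close to zero, and their median should not move. The day-long rest has limited support, from microscopy, so compare 1, 6, 16 and 24 hours by flow while checking donor brightness.

Resting cannot rule out dye crossing cell junctions. Verify the rate with a mitochondrial fluorescent protein before using it in your model.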